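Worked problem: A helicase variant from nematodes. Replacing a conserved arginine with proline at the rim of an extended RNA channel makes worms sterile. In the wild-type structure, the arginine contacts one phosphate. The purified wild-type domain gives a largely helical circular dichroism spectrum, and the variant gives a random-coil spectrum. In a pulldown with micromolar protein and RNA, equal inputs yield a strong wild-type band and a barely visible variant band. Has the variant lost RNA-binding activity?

Loss of one peripheral backbone contact can leave a pulldown almost unchanged. This happens when the rest of a folded channel holds the dissociation constant below the assay concentrations and retains the RNA through washing. Evidence for that behavior varies between laboratories, and it should be checked by titration for any particular protein.

The argument requires an intact channel, however, and the random-coil spectrum shows that this variant is unfolded. Its other RNA-binding residues are no longer held in position, so they cannot make up for the missing arginine. A faint band is expected, and the straightforward reading is correct: the purified variant has lost most of its binding activity under these conditions.

Analyze the gel in the normal way. Subtract the signal recovered on beads without RNA, divide each band by its input, and express variant recovery as a fraction of wild type. Report the spectrum alongside that ratio. Because the substitution disrupts the whole domain, the result does not measure how much the arginine's own phosphate contact contributes.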